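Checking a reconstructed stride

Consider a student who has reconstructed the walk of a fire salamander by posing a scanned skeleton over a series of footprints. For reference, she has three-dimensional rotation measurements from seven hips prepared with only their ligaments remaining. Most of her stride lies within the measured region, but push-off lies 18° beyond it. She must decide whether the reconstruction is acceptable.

A quick rejection would confuse the edge of a sample with the limit of a species. Although dissection loosens joints, a walking salamander can surpass carefully measured cadaver extension by something like 20°, and the cadavers themselves can disagree by considerably more. These magnitudes are poorly established, so each case needs its own assessment.

Begin by tabulating individual endpoints and the rotations accompanying them. Inspect sampling and stopping torque near push-off, and retest more firmly where this causes no damage. Then calculate the angle to the closest sampled pose, arccos((trace(AᵀB) − 1)/2), where A and B are the two rotation matrices.

The key comparison is between this angle and the amount by which each hip exceeds the other six, though it misses any undersampling they share. When the two are comparable, report the stride as outside the sample but not excluded, and reconstruct it under both measured and broadened limits. Confirmation needs living bone poses across the stride, preferably filmed with biplanar X-rays. Reserve rejection for interpenetration, disarticulation or departures far beyond plausible variation.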